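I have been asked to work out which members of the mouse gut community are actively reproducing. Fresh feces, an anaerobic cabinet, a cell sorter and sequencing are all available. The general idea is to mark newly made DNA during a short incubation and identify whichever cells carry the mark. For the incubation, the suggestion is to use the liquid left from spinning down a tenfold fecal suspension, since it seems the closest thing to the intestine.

The liquid is the decision that matters most. However natural it seems, it will leave almost every cell without EdU after three hours, though the reason is unproven. I need equal parts of that supernatant and reduced, hemin-supplemented BHI, which keeps some fecal character while labeling much like undiluted broth. The evidence covers only healthy mice, so I will confirm the match against a broth-only tube, subtracting no-EdU background from both. Feeding the cells changes my claim: I will learn who can replicate under these conditions, without showing who was replicating in the animal.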